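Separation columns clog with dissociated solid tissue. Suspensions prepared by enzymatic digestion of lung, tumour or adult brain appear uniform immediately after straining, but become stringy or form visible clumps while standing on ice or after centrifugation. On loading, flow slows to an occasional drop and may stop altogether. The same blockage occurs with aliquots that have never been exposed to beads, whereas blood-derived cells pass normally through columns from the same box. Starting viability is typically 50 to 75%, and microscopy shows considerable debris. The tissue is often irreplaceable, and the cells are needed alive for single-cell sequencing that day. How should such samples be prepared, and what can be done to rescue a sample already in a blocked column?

The likeliest cause is DNA released by dying cells, which forms a sticky mesh that traps cells and debris and re-forms after straining. Include DNase I at about 100 µg/mL during digestion. After washing, treat again for 10 to 15 minutes at room temperature in calcium-containing buffer with 2 to 5 mM magnesium. DNase works poorly on ice and is inhibited by the EDTA in standard column buffer. If the strings disappear from a treated aliquot, DNA is confirmed.

Particulate debris and overloading are the next suspects, particularly if a smooth suspension still blocks. Remove myelin from adult brain with a roughly 30% isotonic Percoll spin or a commercial debris removal solution, and lyse red cells in bloody samples. Dead cell removal helps at this viability, but do it after cleanup because magnetic versions also clog. Limit further death with the shortest effective digestion, wide-bore tips and spins at 300 g.

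Once the DNA is digested, wash into cold, degassed buffer containing 0.5% BSA and pass through a 30 to 40 µm strainer immediately before loading. Use a large column at no more than about half its rated capacity. Test a small portion first and split precious samples between two columns.

To rescue a blocked column, keep it wet and save every fraction. Pipette off the liquid above the bed, then add EDTA-free DNase buffer, gently pipette at the surface and leave for 5 to 10 minutes. Remove the column from the magnet and flush with the plunger, using several millilitres of buffer, then repeat. Treat the recovered cells as unseparated: add DNase, wash, strain and load a fresh column. If that also slows, use column-free separation with compatible beads or sort with a 100 µm nozzle.

Before sequencing, wash twice in PBS with 0.04% BSA to remove DNase and EDTA, which can compromise library preparation. Recount, aiming for over 80% viability, and load promptly.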